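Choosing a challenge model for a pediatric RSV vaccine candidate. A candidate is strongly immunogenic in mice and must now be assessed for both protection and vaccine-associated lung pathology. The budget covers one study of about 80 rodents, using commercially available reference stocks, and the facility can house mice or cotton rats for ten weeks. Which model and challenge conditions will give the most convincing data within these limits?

I'd use cotton rats (Sigmodon hispidus), challenged intranasally, with RSV A2 as the default strain. They are much more permissive than mice and are the best-established rodent model for enhanced disease after formalin-inactivated RSV (FI-RSV).

Use animals six to eight weeks old, balanced by sex, and allocate them as follows:

1. Give 36 the candidate, with 12 each at a full, intermediate and low dose. Aim the lower two near the edge of seroconversion, because enhancement is most likely to show with partial protection. Space them about threefold if you can estimate that edge, or roughly tenfold if you can't.
2. Give 10 alum-adjuvanted FI-RSV as the pathology positive control.
3. Give 8 a matching formalin-inactivated mock preparation to reveal reactions to culture components.
4. Give 10 vehicle as the primary infection baseline.
5. Infect 10 with live RSV on day 0 to represent protection without enhancement.
6. Leave 6 unvaccinated and unchallenged for background histology.

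After a week of acclimation, vaccinate on days 0 and 28, bleed and challenge on day 49, and necropsy on day 54. That leaves about a week spare. The usual challenge is 10^5 PFU in 100 µL under light isoflurane. Use one low-passage lot and back-titrate the inoculum. Purified stock is worth paying for, since serum and cell proteins shared between vaccine and challenge can cause alveolitis themselves.

If the candidate is a potent A2-based vector, consider challenging with RSV B Wash 18537 instead, at the same inoculum. A matched challenge can leave almost no animals with both antibody and lung virus, and raising the inoculum tends only to add background alveolitis. The mismatch helps only at marginal doses and may not carry across platforms, so check day 28 titers and skip the low-dose boosts if most have seroconverted.

Day 5 is a good compromise between peak virus and pathology. Take the nasal turbinates and right lung for plaque assay and RT-qPCR, including IL-4, IL-5 and IL-13 in lung. Inflate the left lung with formalin and have it scored blind for alveolitis, interstitial pneumonia, peribronchiolitis and perivasculitis, with alveolitis as the primary safety endpoint. Measure both binding and neutralizing antibody before challenge, and also report seropositive, infected animals separately.

RSV Long is as reasonable as A2 if your FI-RSV was validated with it. BALB/c mice are better only if T cell phenotyping is the priority or nobody can handle cotton rats.

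Secure an FI-RSV lot proven with your challenge strain before ordering animals, because the safety result is uninterpretable if that control fails. For RSV-naive infants, expect regulators to want supporting data from another model too.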